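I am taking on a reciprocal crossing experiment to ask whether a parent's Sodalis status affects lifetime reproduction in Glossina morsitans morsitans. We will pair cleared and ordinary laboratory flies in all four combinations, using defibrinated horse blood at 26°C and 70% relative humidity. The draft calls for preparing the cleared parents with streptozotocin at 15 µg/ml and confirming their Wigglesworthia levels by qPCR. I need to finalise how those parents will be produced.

The usual approach is to treat the parents, confirm that Wigglesworthia is still there, and attribute any drop in births to losing Sodalis. Its flaw is that streptozotocin at 2.5–20 µg/ml leaves Wigglesworthia density normal while the ovaries atrophy. My treated females would deposit once at most, and I would wrongly conclude that mothers need Sodalis to keep reproducing.

I therefore need a preparatory generation. I'll give it 0.5 µg/ml in every meal from emergence and throughout breeding, which preserves fecundity and produces fertile, Sodalis-free progeny. I'll tally larvae per surviving female beside untreated controls for two cycles or more, since a first birth can come just before sterility.

Pupae will stay grouped by cycle until I have screened the offspring by qPCR and microaerophilic culture, with ordinary flies as positive controls. I'll also compare Wigglesworthia and Wolbachia copies per host genome with age-matched controls.

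I'll intercross the cleared cohorts without antibiotic and draw the cleared parents for my reciprocal crosses from that line.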